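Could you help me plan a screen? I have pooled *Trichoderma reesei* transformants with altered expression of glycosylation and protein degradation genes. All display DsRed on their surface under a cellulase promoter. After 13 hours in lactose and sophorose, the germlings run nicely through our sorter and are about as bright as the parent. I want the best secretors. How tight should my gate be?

Change the harvest before tightening the gate. Those pathways probably limit output only under heavy secretion, so improved clones can look ordinary as germlings.

Grow library and parent for 24 hours in glucose, then induce for 72 hours in 2% microcrystalline cellulose. Digest the mycelium into protoplasts, which fit the nozzle and retain usable DsRed signal despite losing their walls. Filter them, keep them in 1 M sorbitol, and gently sort those brighter than the parent's protoplasts. The timing explanation is unproven, so confirm your picks by assaying secreted endoglucanase in flasks.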